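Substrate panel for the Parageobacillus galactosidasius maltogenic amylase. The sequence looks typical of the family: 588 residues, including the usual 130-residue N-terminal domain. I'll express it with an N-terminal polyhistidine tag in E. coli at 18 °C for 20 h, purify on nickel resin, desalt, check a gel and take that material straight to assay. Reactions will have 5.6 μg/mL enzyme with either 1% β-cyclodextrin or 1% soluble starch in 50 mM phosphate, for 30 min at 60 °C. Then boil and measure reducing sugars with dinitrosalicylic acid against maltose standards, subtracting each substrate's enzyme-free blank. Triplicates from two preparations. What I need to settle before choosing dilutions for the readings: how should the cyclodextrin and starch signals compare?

In this family, the N-terminal domain reaches over the partner subunit's active site, forming a narrow cleft that favours cyclodextrins over bulky starch. Could the tag prevent that pairing? It would have to disrupt an extensive interface, and a short, flexible terminal extension is unlikely to do so. I'll leave it on.

Intact β-cyclodextrin is nonreducing, but ring opening and further cleavage yield mainly maltose and glucose. Complete conversion of 1% would give roughly 30 mM maltose equivalents, so even partial digestion could exceed the standards.

Cyclodextrin should give the much stronger blank-corrected signal, probably severalfold or more. I'll read it at 1:5 and 1:20, and starch neat and at 1:2, diluting before colour development.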